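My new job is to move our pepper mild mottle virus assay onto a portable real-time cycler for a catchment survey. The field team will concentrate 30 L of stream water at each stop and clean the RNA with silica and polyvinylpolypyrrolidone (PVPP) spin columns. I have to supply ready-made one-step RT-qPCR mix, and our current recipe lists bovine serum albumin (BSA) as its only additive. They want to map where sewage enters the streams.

A smaller cycler still receives whatever humic material escapes the columns, and BSA alone may leave contaminated streams looking clean. I'll supplement our 400 ng/µL BSA with T4 gene 32 protein at a final 25 ng/µL. It probably helps the reverse transcription step and may win back several cycles. That gain isn't well established, and some labs see less, so before packing I'll spike target RNA into stream extracts and clean water, with and without the protein. I'll keep it if the extracts fail less often and their Ct values move closer to water's.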